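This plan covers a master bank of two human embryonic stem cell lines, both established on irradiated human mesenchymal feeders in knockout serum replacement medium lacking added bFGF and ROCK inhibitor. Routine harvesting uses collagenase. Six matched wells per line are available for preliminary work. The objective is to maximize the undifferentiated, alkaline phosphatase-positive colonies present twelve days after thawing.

Accutase-dissociated, strained single cells will be the candidate preparation, because conventional clumps can return fewer colonies on these feeders. Matched collagenase wells will be the comparator, as the advantage is not well quantified. Both will be frozen in DMSO at one well per vial and thawed in triplicate onto fresh mesenchymal feeders. Added bFGF impairs single-cell recovery here and will be excluded throughout.

The endpoint is mean colony count divided by the fraction of a harvested well seeded. The higher-yielding preparation will be banked, subject to normal karyotype and pluripotency markers.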